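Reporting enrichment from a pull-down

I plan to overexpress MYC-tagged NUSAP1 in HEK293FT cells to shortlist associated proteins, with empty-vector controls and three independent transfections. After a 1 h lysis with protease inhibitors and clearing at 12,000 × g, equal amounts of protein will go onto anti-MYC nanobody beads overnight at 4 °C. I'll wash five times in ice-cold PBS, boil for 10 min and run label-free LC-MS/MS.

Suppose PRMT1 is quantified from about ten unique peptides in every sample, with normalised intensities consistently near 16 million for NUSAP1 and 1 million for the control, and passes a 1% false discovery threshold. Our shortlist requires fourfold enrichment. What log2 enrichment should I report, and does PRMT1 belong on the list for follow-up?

Report a log2 enrichment of 4, and put PRMT1 on the shortlist.

The ratio is 16 million to 1 million, or 16-fold, comfortably above your fourfold cutoff, which is 2 on the log2 scale. About ten unique peptides make the identification secure, and the enrichment is consistent across three independent transfections and passes your false discovery threshold. Because PRMT1 is quantified in every control, the ratio also rests on a measured denominator.

Could the MYC tag be responsible? It would have to recruit PRMT1 itself or change NUSAP1 enough to create a binding site. The epitope is only ten residues long and has none of the arginine-glycine motifs that PRMT1 favours, and such a short tag is unlikely to remodel its partner. Binding to the beads or nanobody is already covered by the empty-vector control. The tag gives you no reason to withhold a candidate from follow-up.

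List PRMT1 as a candidate NUSAP1-associated protein, enriched 16-fold over empty vector (log2 enrichment = 4, n = 3).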